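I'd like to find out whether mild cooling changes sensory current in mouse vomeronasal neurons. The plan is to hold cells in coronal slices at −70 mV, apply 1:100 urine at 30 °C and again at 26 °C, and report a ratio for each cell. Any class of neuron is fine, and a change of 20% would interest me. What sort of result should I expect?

Best answer: You are dividing one reading by another, so ask how large each is relative to the jitter in the trace. Ratios of barely detectable signals swing widely whether or not the treatment does anything, because error in the denominator is added to error in the numerator.

At room temperature, that urine dilution and voltage give about 2–4 pA, and your warmer readings will probably be small too. The change you care about is around 0.6 pA, which is close to recording noise. Expect scattered ratios, perhaps on both sides of one. You might call the current insensitive to cooling when you simply couldn't have seen the effect.

Since you are free to pick the neurons, use 10 nM 17β-estradiol 3,17-disulfate (E1050). In the apical cells that respond, it gives currents of roughly 500 pA at −70 mV, so a 20% change becomes 100 pA. Why it outdoes urine so greatly is unknown, and the figure comes from sparse data in mutant mice, so check it at your own temperatures.

Make the dilution fresh and screen with focal 5 s pulses, expecting most cells to be silent. In each responder, repeat pulses at 30 °C to establish stability, then cool, normalize to that cell's warm response, and rewarm to test recovery.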